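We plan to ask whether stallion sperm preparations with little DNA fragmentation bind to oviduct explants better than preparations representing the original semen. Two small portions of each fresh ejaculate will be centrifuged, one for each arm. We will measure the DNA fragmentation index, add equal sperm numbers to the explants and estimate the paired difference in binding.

Prepare the low-fragmentation arm by loading semen in 30% iodixanol between 40% below and 20% above, using 2 ml per layer. Spin at 1,000 × g for 20 minutes at room temperature and take the 20%/30% interface. Most damaged sperm sink through 30%, but they float with good sperm on 40%, so a cushion alone would leave both arms similarly fragmented.

Expect about two-thirds less fragmentation, and report the achieved reduction beside each binding difference. We will allocate explants assuming roughly half the sperm are recovered, or a fifth from highly fragmented ejaculates.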